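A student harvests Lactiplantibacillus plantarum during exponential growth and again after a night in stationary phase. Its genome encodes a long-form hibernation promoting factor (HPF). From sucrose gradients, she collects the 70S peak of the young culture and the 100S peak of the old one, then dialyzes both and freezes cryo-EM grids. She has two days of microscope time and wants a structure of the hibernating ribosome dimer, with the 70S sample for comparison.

Screen both dialyzed fractions for dimers, and treat both as possible sources of particles.

**Why can't the 70S sample be assumed to be dimer-free?**

The gradient reports how particles sedimented during the spin. Long HPF is itself a dimer, so a ribosome carrying it has a spare binding domain that can later capture a vacant ribosome. This probably explains why 70S grids can be rich in true dimers, even from growing cells. A reliable negative control needs a strain lacking HPF or its dimerization domain.

**How does she find out what she has?**

Evidence is limited to one species, so she hand-counts dimers (D) and monomers (M) in a subset of each dataset. The share of ribosomes in dimers on the grid is 2D/(2D+M). She also checks for a reproducible 30S–30S contact, which chance neighbors lack.

**Can pairs from the 70S sample enter her reconstruction?**

Yes, provided the two sources mix across classes when classified together with their labels kept. She can then pool them and refine with a soft mask on one ribosome or subunit, because the partners rotate relative to each other.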